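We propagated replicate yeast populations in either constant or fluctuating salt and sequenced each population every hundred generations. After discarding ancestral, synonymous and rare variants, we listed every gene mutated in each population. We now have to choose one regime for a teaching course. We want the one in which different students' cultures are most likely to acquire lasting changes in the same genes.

The usual ranking uses Jaccard similarity, J = |A∩B|/|A∪B|, on all genes ever mutated, but this counts fleeting variants and miscalls. Suppose two populations share S of U lastingly mutated genes. Repeated sampling adds T unshared genes through mutations seen only once, so S/U becomes S/(U+T). The regime with larger T can therefore lose unfairly.

Frequency cutoffs admit brief spikes, and chance overlap is too small for subtraction to help. Compare regimes twice, using all mutations and then those detected at two or more times within a population, filtering before grouping into genes. Report both, and choose using the second.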